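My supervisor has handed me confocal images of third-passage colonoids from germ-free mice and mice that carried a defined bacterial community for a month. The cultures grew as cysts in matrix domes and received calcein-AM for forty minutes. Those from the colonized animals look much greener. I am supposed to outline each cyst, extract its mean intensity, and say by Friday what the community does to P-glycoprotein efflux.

The groups differ in microbial exposure, and this dye needs an esterase to light up. Colonization can raise carboxylesterases steeply while also raising P-glycoprotein, so greener cysts might actually pump more. My outlines would also enclose the lumen that receives the exported substrate. On Friday I can present intensities, but I must say that they leave the direction of any efflux change unknown.

The enzyme explanation is only a hypothesis, especially after three passages. I will check esterase and pump expression in these cultures, along with initial lysate hydrolysis per unit protein, purely as diagnostics.

For the real answer, I need insert monolayers from each mouse, with verified barriers and apical P-glycoprotein staining. I will run rhodamine 123 across them both ways, with and without tariquidar, since it requires no activation. Dividing each linear transport rate by area and starting donor concentration gives permeability. Secretory over absorptive permeability gives the efflux ratio, which inhibition should pull toward one. I will compare the inhibitor-sensitive efflux and follow up any mismatch with staining.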